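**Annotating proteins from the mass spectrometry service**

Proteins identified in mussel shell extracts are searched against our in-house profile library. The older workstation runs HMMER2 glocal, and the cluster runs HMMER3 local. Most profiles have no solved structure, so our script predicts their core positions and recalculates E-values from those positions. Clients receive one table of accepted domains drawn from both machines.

The two machines report different populations of wrong hits. After core rescoring, HMMER3's tend to appear more significant, despite the loop penalties removed from HMMER2's, so a shared threshold gives unequal error rates.

1. Run structurally classified control proteins through both pipelines, because thresholds depend on our library and settings.
2. Assign each control superfamily all its profiles and treat other matches as negatives. Incomplete assignments make correct hits look false.
3. Set each machine's threshold at the first percentile of its own negatives' core E-values. This is the essential step, because it equalizes the fraction passing. HMMER3's may be 100 to 1,000 times lower, though that is unconfirmed for our library.
4. Pair same-profile hits with at least 90% overlap before thresholding, so that weaker partners are retained. Average (1 − FPR) × profile coverage across machines to discount fragments, scoring missing hits as zero. FPR is the fraction of that machine's negatives scoring at least as well.
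5. Verify sensitivity and error counts on unused superfamilies, and recalibrate after updates, since these alter what gets reported.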